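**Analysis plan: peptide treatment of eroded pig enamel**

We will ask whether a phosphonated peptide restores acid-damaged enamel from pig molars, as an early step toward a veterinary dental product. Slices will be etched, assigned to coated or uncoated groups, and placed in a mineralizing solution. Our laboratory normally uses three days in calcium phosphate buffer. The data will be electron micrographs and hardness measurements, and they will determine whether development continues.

A quick negative in buffer could wrongly label the peptide inactive. On bovine enamel, two related coatings produce disordered mineral after three days in remineralization buffer despite guiding ordered repair in artificial saliva. We will treat this as a possibility for pig enamel and base our primary analysis on saliva.

**Preparation.** Etched slices will receive 25 µM preassembled peptide for 12 hours. We will include uncoated and unmodified-peptide controls, etched-only and sound references, and a known effective coating if obtainable.

**Incubation.** Treated slices and controls will spend six days at 37 °C in Gladness commercial artificial saliva, replaced daily. A parallel set of coated and uncoated slices will spend six days in our buffer.

**Outcomes.** Success requires a compact, ordered layer in cross-sectional scanning electron micrographs and greater nanoindentation hardness than in controls. We will express recovery as (treated − etched-only)/(sound − etched-only) and report its spread. On bovine enamel, effective coatings recover most of the loss, with wide scatter, and controls recover almost none. Neither diffraction peaks nor calcium and phosphate uptake will count as proof of repair.

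**Is saliva sure to work?** No. It supports ordered regrowth on coated bovine enamel and extracted human teeth, which makes it our best starting point, but success with this peptide on pig enamel is not assured. The buffer's failure is also unexplained, with spontaneous precipitation and absent growth modifiers both plausible. Our comparison can identify a suitable medium, but cannot establish the cause or predict performance in an animal's mouth.

**Decisions.** If coated slices alone gain an ordered, hard layer in buffer, we may keep it for this peptide. If they do so only in saliva, we will adopt saliva. If neither medium works, we will use a known effective coating to check the setup. We will continue development if the peptide repairs enamel, and reject it for these conditions if it fails in saliva while that coating succeeds.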